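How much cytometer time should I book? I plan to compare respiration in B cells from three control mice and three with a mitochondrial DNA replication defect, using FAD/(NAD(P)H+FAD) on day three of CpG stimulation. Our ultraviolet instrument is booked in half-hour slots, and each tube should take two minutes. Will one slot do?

Best answer: That schedule assumes that one reading can diagnose an enduring defect. Indirect signals can change meaning when a disturbance persists, probably because cells reorganise around it.

Brief respiratory inhibition lowers this ratio, but activated mutants like yours can show a higher one, with NAD(P)H stuck near resting levels. Six quick tubes could therefore suggest excellent respiration in defective cells. Reports conflict, so allow time to check.

Add resting cells from every mouse, and split all samples between glucose-free and glucose-containing media, making 24 tubes. Stagger them so that each equilibrates for 45–60 minutes. Read each at baseline and repeatedly after oligomycin, titrated around 10 µM. A high ratio with almost no NAD(P)H rise suggests impairment, pending oxygen measurements. Three readings per tube already take nearly two and a half hours, so book half a day.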